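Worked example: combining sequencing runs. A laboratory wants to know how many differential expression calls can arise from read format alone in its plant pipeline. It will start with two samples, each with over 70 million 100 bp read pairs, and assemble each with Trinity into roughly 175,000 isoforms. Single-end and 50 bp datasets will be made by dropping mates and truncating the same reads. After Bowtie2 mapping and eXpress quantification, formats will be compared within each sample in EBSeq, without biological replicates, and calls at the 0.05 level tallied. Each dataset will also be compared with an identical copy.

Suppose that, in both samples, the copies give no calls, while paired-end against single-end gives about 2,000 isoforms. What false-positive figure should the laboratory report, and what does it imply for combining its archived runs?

The first consideration is what separates the datasets besides format. Both derive from the same fragments and use the same assembly, so biology, library preparation and fragment sampling are shared. Dropping a mate halves the bases but preserves the number of fragments. What is lost is information for assigning reads among similar isoforms, and that error does not cancel, because it is the format effect being measured. The identical copies show only that the pipeline makes no calls from identical input, but the shared reads already justify attributing the differences to format.

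The calls might mostly sit just inside the 0.05 threshold. To undermine the conclusion, nearly all 2,000 would have to vanish under modest tightening. That is unlikely, since losing a mate that distinguishes two isoforms can shift a large share of reads between them, and at this depth such shifts are systematic. A stricter cutoff would reduce the count, but the relevant figure is the one at the threshold the laboratory uses.

A further limit is that, without replicates, EBSeq estimates variability from the two datasets being compared, which here are very similar. Biological replicates would bring wider variance estimates and could change the count considerably. This limits how far the number transfers, although the underlying bias would remain wherever format coincides with condition.

The laboratory should report about 2,000 false-positive isoform calls per sample, roughly 1.1% of the 175,000 assembled, for paired-end against single-end reads in this unreplicated pipeline at 0.05, against none for identical copies. That percentage is not the false discovery rate of a real experiment, where artefacts could form a large share of a short hit list. Archived runs should be reduced to a common format, by dropping mates and trimming to the shortest length, and then requantified against one reference. Ordinary batch differences between runs will still need handling.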